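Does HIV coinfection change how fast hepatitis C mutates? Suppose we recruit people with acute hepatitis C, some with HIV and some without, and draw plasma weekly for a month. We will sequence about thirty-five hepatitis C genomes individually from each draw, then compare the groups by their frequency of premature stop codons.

Ordinarily we would call every stop a new mutation, but that can count one event many times. An identical stop can turn up at successive visits in acute hepatitis C, and in samples this small, a single origin is likely. One such patient could create an apparent group difference.

So first set aside host-editing sites, where repeats arise independently, for their own rate, merging there only on evidence of shared ancestry. Count each remaining stop once per patient across the month, and divide by the stop-capable sites sequenced. We will compare the groups on that rate and show the unmerged comparison too.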